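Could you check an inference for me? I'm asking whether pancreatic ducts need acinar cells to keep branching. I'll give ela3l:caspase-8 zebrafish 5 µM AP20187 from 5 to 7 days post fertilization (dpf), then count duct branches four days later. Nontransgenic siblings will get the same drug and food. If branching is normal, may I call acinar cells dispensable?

Most people would ask whether the drug itself affects ducts, but your treated siblings control for that. My concern is that "dispensable" assumes you have emptied a population that is still being supplied with new members. A few stragglers can sustain a function. Antibodies that remove nearly all of a mouse's neutrophils barely slow the breakdown of an oxidation-sensitive implant, although disabling oxidant production stops it, possibly because the few cells still arriving suffice.

Your stragglers would be the roughly 6% of acinar tissue that this schedule leaves, probably cells too immature to make the caspase during treatment. They soon multiply, and could provide whatever signal the ducts need, hiding a real dependence.

Set the treatment by the fall in developmental proliferation, at about 7 dpf, since strong ela3l expression comes before the tissue is ready. Dosing at 7–9 dpf removes virtually all acinar cells, and recovery, apparently from ela3l-negative progenitors, stalls for about four days. Score branching within that pause, and use a nuclear reporter with EdU to check that dividing acinar cells are nearly absent.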